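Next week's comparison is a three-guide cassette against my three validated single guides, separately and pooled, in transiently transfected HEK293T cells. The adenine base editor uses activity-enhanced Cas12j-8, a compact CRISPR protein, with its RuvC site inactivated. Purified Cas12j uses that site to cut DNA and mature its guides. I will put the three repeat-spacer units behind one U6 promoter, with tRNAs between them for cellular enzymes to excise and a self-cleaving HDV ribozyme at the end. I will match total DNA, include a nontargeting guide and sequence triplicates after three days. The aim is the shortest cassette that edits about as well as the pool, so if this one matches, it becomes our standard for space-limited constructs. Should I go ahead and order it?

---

The U6 transcript must become three usable guides, and inactivating RuvC removes the maturation activity seen with purified Cas12j. The tRNAs cover that loss because RNase P and RNase Z cut at their boundaries independently of the editor, while HDV frees the last end. The proposed cassette therefore has a good chance of editing all three sites.

Some transcripts may terminate early or misfold, reducing the supply of individual guides, and the released guides will compete for editor. Neither undermines the comparison. The pool faces the same competition, the separate guides reveal its cost, and sequencing each target exposes a weak position.

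What remains is the fate of RNA that the editor cannot cut. In a purified reaction it stays intact, but in HEK293T cells it meets many nucleases. Inactive Cas12j should still bind its repeats and shield the adjoining spacers, so host enzymes could trim the exposed RNA into working guides. An incompletely trimmed guide may also suffice, since base editing requires target binding and strand opening without cleavage by Cas12j. Even one usable guide per transcript could cover all three targets across many transcripts. Loss of self-processing thus does not establish that the added elements are necessary in cells.

This matters because the goal is minimum length. Three repeat-spacer units occupy roughly 165 bases, while two tRNAs and HDV add about 215. Including a promoter of around 250 bases, the additions make up a third of the cassette. A match to the pool would show that this design is sufficient, but risks making those bases standard without ever testing whether they contribute.

Order the cassette together with a bare repeat-spacer array lacking the tRNAs and ribozyme, keeping the same promoter and guide order, and compare both in the same transfection. Whether the bare array will match is uncertain, but the present comparison clearly cannot identify the shorter adequate design. Adopt the smallest version that approaches the pool at all three targets.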